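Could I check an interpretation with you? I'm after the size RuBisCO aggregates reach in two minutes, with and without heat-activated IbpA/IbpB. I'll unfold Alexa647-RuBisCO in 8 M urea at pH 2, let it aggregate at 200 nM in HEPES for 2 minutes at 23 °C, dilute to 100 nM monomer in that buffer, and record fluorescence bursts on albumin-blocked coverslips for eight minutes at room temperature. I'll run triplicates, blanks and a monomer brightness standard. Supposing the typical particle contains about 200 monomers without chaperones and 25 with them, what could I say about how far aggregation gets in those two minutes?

The sizes belong to the two-minute point only if dilution stops the reaction. Going from 200 to 100 nM in the same buffer, at the same temperature, merely halves each particle's collision rate. Eight minutes of recording therefore adds roughly the equivalent of four minutes at the original concentration, twice your intended incubation. Dilution also halves the residual urea, which does nothing to restrain sticking. Aggregates of unfolded RuBisCO are unlikely to dissolve over so small a change, but continued growth is likely, especially without chaperones, so even the eightfold ratio won't carry back reliably.

That dilution also has to separate the particles optically. At 100 nM monomer, 200-mers are present at 0.5 nM and 25-mers at 4 nM. A focal volume of roughly one femtolitre would hold about 0.3 and 2.4 particles respectively, so overlapping bursts could pass for larger aggregates. Neither blanks nor a monomer standard would correct this.

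The label may pull the other way, since closely packed Alexa647 can self-quench and make particles look smaller. I'd expect that to be secondary, and mixing in unlabelled RuBisCO would check it.

You could say that IbpA/IbpB reduces apparent particle size over two to ten minutes of ongoing aggregation, but you couldn't assign 200 and 25 to two minutes. The true sizes then are probably smaller, particularly without chaperones. Dilute to about 10 nM or below, until bursts are well separated, and compare the first and last minutes of the recording. If those agree, and further dilution leaves the sizes unchanged, you have your two-minute snapshot.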